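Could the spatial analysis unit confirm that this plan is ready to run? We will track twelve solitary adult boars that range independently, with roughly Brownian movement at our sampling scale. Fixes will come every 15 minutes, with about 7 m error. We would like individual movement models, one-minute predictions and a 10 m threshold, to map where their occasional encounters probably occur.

The usual concern is the gap between fixes, but 15 minutes is a reasonable interval for mapping probable encounters under roughly Brownian movement, although the usable gap depends on the species and some predicted meetings may be false.

We also considered that the tracks are fitted separately and then compared at close range. That can lower contact rates between constant companions, probably because small, unrelated shifts break up their many recorded contacts. Your boars travel alone, however, so they have few to lose, and most of their meetings will fall between fixes. These are the conditions in which interpolation improves on raw data.

The plan is ready. We will fit each boar, predict on a shared one-minute grid, and send you a map of approaches within 10 m.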